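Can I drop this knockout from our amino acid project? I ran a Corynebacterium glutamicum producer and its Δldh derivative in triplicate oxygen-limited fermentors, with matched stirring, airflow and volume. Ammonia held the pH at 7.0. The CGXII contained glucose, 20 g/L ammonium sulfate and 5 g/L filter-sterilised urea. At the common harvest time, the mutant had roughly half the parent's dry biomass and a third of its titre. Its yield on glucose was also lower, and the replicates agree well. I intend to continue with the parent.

Yes, continue with the parent.

The time to hesitate over a poorly growing Δldh strain is when it has been cultured under oxygen limitation in CGXII made without urea, with ammonia as the base. Much of the growth deficit can then depend on the medium, possibly because lower acid output brings in less ammonia, or because the CO2 from urea is missing. Your vessels already contained the standard 5 g/L, so that omission cannot explain your result.

The ordinary comparison therefore applies. A third of the titre at the same harvest time means a third of the average volumetric productivity, and the yield is worse too. Nor is a small population concealing unusually productive cells. Relative product per biomass is (1/3)/(1/2), or about two thirds of the parent's value.

Report those measures with the spread between replicates, keep a frozen stock of the mutant, and take the parent into fed-batch. Restricted NAD+ regeneration is a reasonable explanation for the slow growth, though these measurements alone do not prove it.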